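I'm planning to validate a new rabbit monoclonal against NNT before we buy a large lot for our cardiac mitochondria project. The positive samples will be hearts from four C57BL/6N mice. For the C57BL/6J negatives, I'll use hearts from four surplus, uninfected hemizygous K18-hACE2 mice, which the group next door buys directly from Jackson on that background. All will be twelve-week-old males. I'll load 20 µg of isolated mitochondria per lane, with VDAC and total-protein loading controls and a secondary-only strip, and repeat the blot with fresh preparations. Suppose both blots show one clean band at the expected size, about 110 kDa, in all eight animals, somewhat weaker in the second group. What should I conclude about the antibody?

True C57BL/6J mice are homozygous for a deletion of Nnt exons 7 to 11 and cannot make the full-length protein. Any shortened product would run lower, so a 110 kDa band in your second group would mean either that the antibody binds something else or that those mice have an intact Nnt allele.

Your secondary-only strip addresses binding by the secondary antibody, and the same result from fresh preparations makes spillover or a tube swap unlikely. Unequal loading could explain a weaker band, which VDAC and total protein would reveal, but it cannot put NNT into a null heart. Cross-reaction is a real possibility, because cardiac mitochondrial preparations contain abundant proteins near that size, including oxoglutarate dehydrogenase and contaminating SERCA2. The 6N lanes would then be stronger because they contain both NNT and the other protein.

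However, a specific antibody would give the same picture if your negatives carried one working copy of Nnt. The K18-hACE2 line was made on a mixed C57BL/6J and SJL background and then backcrossed, and SJL does not carry the deletion. Backcrossing to 6J should usually remove the intact allele, but whether it did depends on the animals actually used and how the colony was maintained. Buying directly from Jackson excludes a breeding mistake next door, but the background label is still not an Nnt genotype. Four surplus males may also be littermates, so their agreement counts for less than it seems. The transgene itself offers no way to restore missing exons.

A single clean band at the right size and reduced strength is just what I would expect from heterozygotes, so I would suspect the negatives before rejecting the antibody. I am unsure which explanation will prove right, but confident that these blots cannot separate them.

You should conclude that the antibody has neither passed nor failed. Hold the order and genotype leftover tissue from all eight mice with a PCR that distinguishes intact from deleted Nnt. If the four are homozygous for the deletion, the antibody very probably cross-reacts and you should not buy it. If they carry an intact allele, repeat the blot with confirmed null hearts, and buy if the band disappears.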